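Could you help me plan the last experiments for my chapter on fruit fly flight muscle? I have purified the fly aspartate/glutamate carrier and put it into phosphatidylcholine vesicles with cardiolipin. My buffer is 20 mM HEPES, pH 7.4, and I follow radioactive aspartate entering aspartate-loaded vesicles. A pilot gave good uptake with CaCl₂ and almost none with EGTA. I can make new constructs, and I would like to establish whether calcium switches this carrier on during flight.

Your priority is a calcium-free condition that still contains divalent cations. With so little salt, EGTA takes away the counter-charges for cardiolipin. That can stop transport, apparently by destabilising the vesicles, so your pilot could look the same with no regulation at all.

**Make two controls.** Express the transport domain without its calcium sensor. Also replace the calcium-coordinating residues in the full protein with alanine, and confirm that it folds.

**Prepare clean materials.** Give the buffers 3 g/L Chelex, remove the resin, and only then add magnesium. Measure leftover calcium by ICP-MS if available. Incubate each protein in 50 mM EGTA plus 50 mM EDTA for 30 minutes, then desalt into 5 mM EGTA. Leave out EDTA from here on, since it holds magnesium tightly.

**Supply magnesium from the start.** Form vesicles with 5 mM EGTA and roughly 3 mM ultrapure MgCl₂, and include magnesium during gel filtration and washing.

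**Match the assays.** Both need 20 mM HEPES, 5 mM EGTA and about 1.5 mM free Mg²⁺. Without calcium, add 1.5 + 5 × 1.5/(Kd + 1.5) mM MgCl₂, where Kd is the apparent Mg-EGTA value in mM at your pH, temperature and ionic strength. For 1 mM free calcium, use about 6 mM CaCl₂ and 1.5 mM MgCl₂, because the EGTA is now occupied. Bring both to pH 7.4.

**Compare initial rates per mole of incorporated carrier.** If the truncated protein is silent without calcium, raise magnesium until its uptake levels off. If calcium stimulates it like the wild type, the sensor is not the cause. A fully active alanine mutant argues against activation by magnesium or contaminating calcium at that site. Conclude regulation only if the wild type alone responds.

This approach rests on aspartate self-exchange by one carrier, so let your controls decide. If you move to aspartate/glutamate exchange, control the membrane potential too.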